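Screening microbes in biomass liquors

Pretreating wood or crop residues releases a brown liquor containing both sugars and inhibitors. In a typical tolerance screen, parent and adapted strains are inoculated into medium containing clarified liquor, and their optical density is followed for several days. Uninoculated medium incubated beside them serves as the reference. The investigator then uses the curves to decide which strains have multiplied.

Blank every sample with its own supernatant. At each time point, including the first, read the suspension against water, centrifuge it, and subtract the clear liquid's absorbance, keeping dilution and path length constant. An increase exceeding replicate scatter indicates growth.

This matters because cells may remove color that the uninoculated reference retains. Both wild-type and tolerant Clostridium thermocellum can lighten poplar hydrolysate enough to give negative readings, so a level curve may conceal growth. The evidence covers only that pairing. Verify the correction, and any apparent non-grower, by measuring washed-pellet protein.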